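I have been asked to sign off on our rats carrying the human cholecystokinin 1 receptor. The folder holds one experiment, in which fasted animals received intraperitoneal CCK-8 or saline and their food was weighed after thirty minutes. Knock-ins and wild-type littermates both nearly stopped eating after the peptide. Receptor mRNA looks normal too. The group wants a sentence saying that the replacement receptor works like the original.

Both groups nearly stopped eating, so the assay was at its limit. With that much peptide, a much less sensitive receptor could give the same result. CCK-8 is the right ligand because rats make it, but even a natural agonist can conceal a defect when given in excess.

I need a wild-type pilot first, descending in threefold steps to the smallest dose that reliably shortens the meal. Then I will give both genotypes saline, that dose, and five times that dose. I will divide each rat's intake by its baseline and test the genotype-by-dose interaction, since significance in just one group would not establish a difference.

If the knock-ins lag at the low dose and catch up at the high one, they have lost sensitivity. If neither works, I will try a potent synthetic agonist and check trafficking. If everyone responds maximally again, I must go lower.

For now, my sentence can say only that the receptor responds. I cannot borrow doses from another receptor, so the pilot comes next.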